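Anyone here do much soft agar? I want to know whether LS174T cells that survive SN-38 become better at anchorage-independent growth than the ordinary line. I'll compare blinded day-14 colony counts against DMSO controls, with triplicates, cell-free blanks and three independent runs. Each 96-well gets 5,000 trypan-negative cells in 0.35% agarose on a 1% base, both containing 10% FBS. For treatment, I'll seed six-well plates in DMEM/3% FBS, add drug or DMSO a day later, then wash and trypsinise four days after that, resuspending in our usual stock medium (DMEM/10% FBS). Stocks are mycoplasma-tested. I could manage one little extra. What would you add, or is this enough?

Five thousand cells in perhaps 50 to 100 µL of agarose sit a little over 200 µm apart. At a colony-forming efficiency of a few percent, that gives roughly a hundred or more colonies, with counting noise near 10% per well. Triplicates and three runs should resolve a substantial change, and blinding and blanks cover scoring bias and debris.

What state will each group be in when it reaches the agar? With a doubling time of a day or so, the DMSO cells could expand ten- to thirtyfold over five days. They do this on less than a third of their usual serum, with no feed described after dosing. The SN-38 cells will largely arrest or die, leaving much more medium and space per survivor.

So the controls may be crowded and depleted when harvested, while the treated cells are comparatively well supplied. If that halved the controls' colony formation, survivors that had gained nothing would look twice as good. Low serum could also select for hardier cells and shift the baseline the other way. DMSO is the right control for the drug's effect under those conditions, but your question is about the ordinary line, which lives in 10% FBS.

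Would returning everything to 10% serum erase the difference? It equalises conditions from then on, but resuspension lasts minutes, and cells that fail in their first days without anchorage will not be recovered by day 14. Trypan blue only equalises the number of intact membranes. It also counts arrested survivors, which would tend to understate a gain rather than invent one.

The missing reference is already growing in your incubator and costs three more wells per run. I would add untreated, subconfluent stock cells from DMEM/10% FBS, harvested and plated alongside the others at 5,000 viable cells per well. If the survivors beat both groups, you have support for improved anchorage-independent growth. If they beat only DMSO, conclude that they fare better than the low-serum controls, without claiming that they surpass the ordinary line.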